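Dear student,

A materials scientist would naturally assume that a bone ceramic which spares red cells for an hour is gentle on blood. Yet some reactive ceramics destroy a substantial share by the next day, possibly through the ions that they keep releasing.

A veterinary microbiologist may likewise record a *Campylobacter* culture as unable to make hydrogen sulfide on day three, when its indicator strip would blacken by day five. Each has stopped watching before a slow process could declare itself. Now consider your proposal.

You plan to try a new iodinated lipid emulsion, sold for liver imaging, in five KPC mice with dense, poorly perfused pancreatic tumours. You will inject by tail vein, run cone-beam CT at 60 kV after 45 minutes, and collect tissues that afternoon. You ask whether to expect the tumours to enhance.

You too have given a sluggish system one brief chance, so a delay would be scored as failure. Your tumour stands where the ceramic and the culture stood, and your scan is their early reading. I expect little enhancement, and you might discard a useful agent because of it.

Another liver lipid, Fenestra LC, mainly shows vessels at one hour, yet makes KPC tumours patchily bright at 24 hours and lingers for six days. Nobody knows why, so I can only suspect that yours does likewise. Keep the mice, rescan at 24 hours, and then image the excised tumours alongside liver, spleen and kidney. Look for patches brighter than kidney before deciding.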